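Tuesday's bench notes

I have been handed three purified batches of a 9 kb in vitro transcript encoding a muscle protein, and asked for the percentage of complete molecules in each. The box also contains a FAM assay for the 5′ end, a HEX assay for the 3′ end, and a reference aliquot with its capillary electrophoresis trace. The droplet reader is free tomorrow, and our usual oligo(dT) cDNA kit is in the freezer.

With oligo(dT), every enzyme that stops early would register as broken RNA. At this length I could lose half my intact count. I'll use one-step RT-ddPCR, so molecules are enclosed before copying.

I must also discount coincidental double positives. Using λ = −ln(negative fraction), linked copies are λFAM + λHEX − λeither, with the last calculated from empty droplets. I'll divide by the two ends' average λ.

One-step can miss ends too, and nobody knows why labs' results conflict. The reference aliquot therefore goes first, and I'll proceed if it roughly matches its trace.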